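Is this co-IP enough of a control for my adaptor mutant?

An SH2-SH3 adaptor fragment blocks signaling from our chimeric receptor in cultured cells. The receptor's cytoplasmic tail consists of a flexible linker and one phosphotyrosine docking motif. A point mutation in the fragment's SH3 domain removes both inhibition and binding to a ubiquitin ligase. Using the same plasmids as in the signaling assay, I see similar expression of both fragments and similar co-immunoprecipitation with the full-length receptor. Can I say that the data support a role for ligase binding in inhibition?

Best answer: The standard control is to show that the mutant still pulls down its full-length target, and its weakness is that one contact can keep the band present after another has failed. That happens when an inhibitor holds its target at two or more sites. You would then have to test targets lacking each site in turn before blaming the cofactor.

Your receptor offers just one docking motif. There is no second site to cover for its loss, so your pull-down tests the relevant contact and you can read it in the ordinary way.

1. Check the inputs. The two fragments should be similarly abundant, as you report, and receptor levels should match too. A scarce protein can fail to inhibit for trivial reasons.
2. Check the background with control antibody or cells lacking the bait, so that sticking to beads is excluded.
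3. Divide the receptor signal by the amount of fragment recovered in each lane. Use unsaturated exposures and compare wild type with mutant across independent transfections. Keep stimulation and phosphatase inhibitors identical, since docking depends on phosphorylation.
4. Show the ligase blot and the signaling measurements beside the receptor blot. You have already used the same constructs throughout, which makes these results directly comparable.

If those routine checks hold, write: "The mutation abolished ligase binding and inhibition while preserving receptor association, supporting a role for the ligase interaction in inhibition."

Keep the word "association," because a pull-down from overexpressing cells does not measure affinity or prove direct contact. "Supporting" is also the right strength, since SH3 domains can have several partners. Within those usual limits, the answer is yes, and you do not need a receptor deletion series.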